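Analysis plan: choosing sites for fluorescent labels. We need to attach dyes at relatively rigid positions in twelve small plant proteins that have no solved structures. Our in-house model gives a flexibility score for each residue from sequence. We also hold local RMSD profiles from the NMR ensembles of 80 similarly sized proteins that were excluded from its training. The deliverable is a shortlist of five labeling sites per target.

The model will guide site selection only if it outperforms a secondary structure rule. Loops usually vary most, so merely recognizing them earns a correlation with RMSD, even after adjusting for disorder. For the 80 proteins, we will code PSIPRED predictions as helix = 1, strand = 2 and coil = 3. Per protein, we will subtract the rule's Spearman correlation with RMSD from the model's, averaging tied ranks. We require a positive median difference and a significant Wilcoxon signed-rank test, and will regard correlations near 0.7 as excellent. Failing that test, we will simply shortlist positions in predicted helices and strands.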